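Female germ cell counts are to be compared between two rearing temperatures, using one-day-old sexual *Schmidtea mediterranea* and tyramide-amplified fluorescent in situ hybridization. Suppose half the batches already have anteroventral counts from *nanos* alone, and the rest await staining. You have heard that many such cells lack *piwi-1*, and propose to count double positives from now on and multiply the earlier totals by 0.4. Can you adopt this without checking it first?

No. Start staining for both markers now, but measure the overlap before relying on the new counts or converting the old ones. The gap itself is real: around 60% of anteroventral *nanos* cells in these animals show no *piwi-1*, making the total about 2.5 times the double-positive number. Those cells are probably something other than germ cells. Their exact share, however, may shift with the sensitivity of your stain.

1. **Double-stain several one-day-old hatchlings from each temperature.** Follow the protocol used for the earlier batches, so that the fraction you obtain is relevant to them.

2. **Inspect neoblasts at the depth of the future ovaries.** They should be plainly *piwi-1*-positive. Otherwise, poor staining could remove true germ cells from your count.

3. **Take confocal stacks and call each channel independently.** This stops a bright signal in one channel from swaying your judgment of a faint one in the other.

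4. **Calculate the coexpressing fraction for each group.** Divide anteroventral double positives by all anteroventral *nanos* cells. Separate values avoid assuming that both groups have the same overlap.

5. **If many cells lack *piwi-1*, try double positives as the main count.** Log *nanos*-only cells as unidentified. Some might be young germ cells below the detection limit, and a second column lets you restore them later.

6. **Keep *klf4l* out of the counting rule.** Although it marks the germline, using it as a replacement or a third requirement drops nearly half of the female double positives.

7. **Try converting earlier totals with your own fraction.** Estimated double positives equal the old *nanos* count multiplied by the fraction for that group. Label these values as estimates, since an average cannot recover each animal's actual overlap.

Base the temperature comparison on directly scored double positives, and leave the earlier totals unconverted until step 4 is done.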